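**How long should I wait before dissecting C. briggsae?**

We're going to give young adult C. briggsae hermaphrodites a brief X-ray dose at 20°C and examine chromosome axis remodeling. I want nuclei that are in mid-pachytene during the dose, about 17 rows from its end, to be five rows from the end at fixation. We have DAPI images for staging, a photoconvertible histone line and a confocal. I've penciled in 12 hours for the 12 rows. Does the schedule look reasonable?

Measure the movement over those rows before you commit. One row per hour is a rough average from C. elegans, where nuclei go from about 1.2 rows per hour on leaving the transition zone to 0.8 from mid-pachytene and 0.57 in late pachytene. In that species, mid-to-late pachytene takes about half as long again as the rule suggests. A similarly organized gonad could slow too, although those rates aren't established for C. briggsae. If yours does, the nuclei you score at 12 hours will have been irradiated at a later stage than you intended.

Your histone line lets you find out.

1. Use animals of the experimental age at 20°C, and give them the planned dose.
2. Choose a recognizable end of pachytene and always count back from it. In C. elegans, this is where rows narrow to two nuclei. Don't switch to the distal tip for the second count, because the gonad can lengthen in between.
3. Photoconvert a band about three rows wide, centered on row 17, in at least five gonads. For Dendra2, use 405 nm.
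4. Recover the worms onto plates and recount after 10 hours. Divide rows moved by 10 to get the rate.
5. In other animals, repeat with a band starting about where the first ended, so that you have a late pachytene rate. Shorten the interval if the band would leave pachytene.
6. Divide each stretch of your route by its own rate, and add the times.

For booking equipment, borrowing the C. elegans mid-to-late average gives 12 ÷ 0.68, or nearly 18 hours. Keep both the 12-hour and 18-hour slots free for now, then set the dissection to the total you get in step 6.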